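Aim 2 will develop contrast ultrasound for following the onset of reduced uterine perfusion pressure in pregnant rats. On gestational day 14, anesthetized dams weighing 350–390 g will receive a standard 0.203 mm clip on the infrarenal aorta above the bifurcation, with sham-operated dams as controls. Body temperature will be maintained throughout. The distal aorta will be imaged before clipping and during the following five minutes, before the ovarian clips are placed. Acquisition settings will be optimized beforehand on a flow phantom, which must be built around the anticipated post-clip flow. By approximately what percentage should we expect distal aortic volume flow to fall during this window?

The tempting figure is 40%, since that is the usual reduction quoted for this model. But it describes perfusion pressure in the established preparation, and you need volume flow through the aorta minutes after clipping, so I'd work from the geometry.

The aorta in a dam this size is roughly 1.5 mm across, with a lumen near 1.8 square millimeters. The clip flattens it into a 0.203 mm gap that must also hold two thicknesses of wall. If each compresses to 0.07 to 0.08 mm, the remaining slit is about 0.05 mm high and 2 mm wide. That is about 0.1 square millimeters, a loss of around 95% of the area.

For a clip 1.5 mm long, viscous resistance through that slit comes to roughly 30 mmHg per mL/min. The downstream bed, taking perhaps 15 to 20 mL/min at 100 mmHg, contributes only about 5 to 7. The clip therefore dominates, and flow falls to around 2.5 to 3 mL/min, or somewhat less with entrance and exit losses.

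Could compensation restore much of it? Downstream dilation helps little when most of the resistance is in the clip, and a modest rise in upstream pressure adds only proportionally. Collateral enlargement takes days. The open ovarian arteries can support the uterus, but that blood largely bypasses the distal aorta. Maintaining temperature removes cooling as a further influence.

I'd expect distal aortic flow to fall by about 85%, plausibly anywhere from 70% to over 95%. I'm fairly confident it will be well beyond 40%, but less sure of the exact value, because slit resistance varies with the inverse cube of its height. Center the phantom on about 15% of baseline flow, and make sure the pump and acquisition settings still work at a few percent of baseline.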